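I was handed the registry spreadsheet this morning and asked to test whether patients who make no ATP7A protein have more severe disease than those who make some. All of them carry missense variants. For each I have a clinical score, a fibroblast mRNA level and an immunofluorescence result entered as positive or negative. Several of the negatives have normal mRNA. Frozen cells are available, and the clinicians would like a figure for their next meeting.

My first job is to define "no protein", and the staining column cannot do that. It mostly tells me whether ATP7A gathers in the Golgi. A normal amount distributed around the cell could also have been entered as negative, and that is my first guess for the negatives with normal mRNA.

This could distort the answer. Dispersed variants may keep some activity and accompany milder disease, so pooling them with true nulls could make protein loss look less serious than it is. That trend is thinly supported, and I should not use it to predict anyone's course.

I will thaw all the negatives and run Western blots, equally loaded, beside healthy and ATP7A-deleted cells. Lines with normal bands go into a separate group, "present but not Golgi-concentrated". For weak or absent bands, I will check RNA quantity and sequence across the affected exon before blaming instability. Only then will I plot severity against protein level. Any negative line still unblotted by the meeting will appear as unresolved.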